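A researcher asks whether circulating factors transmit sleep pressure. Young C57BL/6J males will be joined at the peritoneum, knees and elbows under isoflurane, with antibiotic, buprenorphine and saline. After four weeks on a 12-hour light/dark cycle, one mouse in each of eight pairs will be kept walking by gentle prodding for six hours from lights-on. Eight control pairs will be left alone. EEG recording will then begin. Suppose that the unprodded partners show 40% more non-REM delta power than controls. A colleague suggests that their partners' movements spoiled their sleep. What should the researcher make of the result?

Let's draw the two routes from the prodded mouse to its partner. One is shared blood, and the other is a physical attachment at the body wall, elbow and knee. When one mouse walks, the other must step, brace or be dragged.

How much sleep would that cost? After four weeks, pairs may tolerate each other's ordinary movements, and the control pairs account for those. But only the experimental pairs undergo six hours of enforced walking, starting just when mice normally sleep most. We should expect the unprodded partner to lose much of that sleep too. Several hours of wakefulness can readily raise non-REM delta power by tens of percent, so this route is large enough to explain the whole 40%. Because the EEG starts afterwards, we have no evidence that the partner slept at all.

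The colleague's explanation is therefore the likeliest one: we are seeing the partner's own recovery from sleep loss. The result neither demonstrates nor excludes a circulating signal. We would record EEG and EMG from both animals throughout the prodding, and compare with pairs that are mechanically coupled but share no blood. A similar rebound in those pairs would show that attachment is sufficient. A cleaner test of transmission would be to infuse plasma from sleep-deprived or rested donors through indwelling catheters into separate, undisturbed recipients at the same time of day.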